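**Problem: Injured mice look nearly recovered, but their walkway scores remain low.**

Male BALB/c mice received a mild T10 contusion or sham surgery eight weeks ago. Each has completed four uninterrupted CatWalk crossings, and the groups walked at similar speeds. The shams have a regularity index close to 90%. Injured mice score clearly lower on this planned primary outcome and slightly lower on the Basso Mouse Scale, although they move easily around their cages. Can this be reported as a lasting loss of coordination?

**Likely cause:** The contusion has left a deficit in step order that is too subtle to notice in the cage.

**Check:** Look at the sham values. The regularity index becomes misleading when mice step irregularly without any injury. This happens in the A/J strain, where healthy animals score around 50% and a mild contusion may produce no further detectable drop. In those mice, paw-support patterns make better outcomes, chiefly the time spent on only the forepaws or only the hindpaws.

Your shams are BALB/c mice scoring near 90%. They have an orderly gait for the injury to disturb, and the index has registered that disturbance. Similar crossing speeds make pace an unlikely explanation, and the Basso scores point the same way.

**Action:** Keep the regularity index as your primary outcome. Average the four crossings to obtain one value per mouse, then compare injured animals with their concurrent shams in a two-sided test. Report the difference and its confidence interval as evidence of impaired coordination at eight weeks.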